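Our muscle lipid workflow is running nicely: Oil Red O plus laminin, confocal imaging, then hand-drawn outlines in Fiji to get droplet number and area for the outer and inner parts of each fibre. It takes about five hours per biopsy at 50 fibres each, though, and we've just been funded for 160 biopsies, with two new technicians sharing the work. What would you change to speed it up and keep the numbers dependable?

Before scaling up, check the stain. Oil Red O can miss droplets and skew signal towards the fibre edge, so even clean staining can make fibre-wide depletion look peripheral. Whole-fibre trends are less affected. Compare it with BODIPY 493/503, imaged within a day, on serial sections from a few biopsies per condition, and switch if the regional patterns differ. BODIPY isn't proven unbiased either, so consider electron microscopy for key regional claims.

Then automate the outlines and have the technicians review them. Your current method would take 800 hours, and under an hour of hands-on analysis per biopsy is a reasonable target.

1. Segment fibres from laminin with Cellpose, fine-tuning it on your existing outlines, then import the masks into Fiji. If your laminin is very clean, thresholding and watershed may be enough.
2. Generate the outer and inner regions by shrinking each outline a fixed distance, such as 2 µm, or whatever matches your current definition.
3. Batch the droplet measurements with one background correction, threshold rule and minimum size. Assign droplets to regions by their centres so none is counted twice, and save overlays for review.
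4. Validate against about ten manually analysed biopsies with your chosen stain, spanning low to high lipid, kept out of training. Check for bias, especially in the outer band, where small boundary errors matter most, then lock the settings.
5. Give both technicians written exclusion rules and coded files, and have them overlap on 10% of biopsies. Keep each participant's samples together and balance groups across staff and batches.
6. Include a reference muscle section in every staining run, and keep confocal settings and time from staining to imaging constant.

Confocal time may become your next bottleneck, so use saved stage positions to acquire fields unattended.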